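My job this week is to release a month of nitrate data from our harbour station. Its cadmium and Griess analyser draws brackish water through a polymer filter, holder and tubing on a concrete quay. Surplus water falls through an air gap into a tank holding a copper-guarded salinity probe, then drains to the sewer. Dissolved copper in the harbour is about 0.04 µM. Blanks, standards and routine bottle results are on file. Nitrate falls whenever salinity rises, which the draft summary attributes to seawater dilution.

The usual approach is to check the calibration and accept a sensible tidal pattern, and its weakness is that internal standards cannot see anything that happens at the intake. That matters when incoming water touches copper. In estuarine water, the leached metal apparently persists as Cu(I) and destroys the diazonium intermediate of the colour reaction. Readings can then be far too low, especially at high salinity, while the standards remain perfect.

So where is the copper here? It is on the salinity probe, in a tank that receives only surplus water. The air gap prevents backflow, and the tank drains to the sewer, so nothing from that guard returns to the intake. The water being analysed arrives through plastic. The harbour's own copper is well below roughly 0.15 µM, under which ambient levels are unlikely to matter. The cause is absent, and I have no reason to test the guard or rebuild anything.

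I will do the normal review.

1. I will check the blanks and standards for drift and confirm that the column kept reducing nitrate efficiently.
2. I will verify concentrations by multiplying the standard's concentration by the ratio of blank-corrected sample absorbance to blank-corrected standard absorbance. That gives nitrate plus nitrite, so I will subtract nitrite where we measured it and otherwise label the total accordingly.
3. I will flag readings affected by bubbles, low flow or filter changes, using the service log.
4. I will match the routine bottle results to their sampling times and apply our ordinary acceptance limits.
5. I will plot nitrate against salinity and check that the relationship makes sense for river water mixing with seawater that contains less nitrate.

Provided those checks pass, I will release the month without any copper correction and leave the dilution explanation in the summary. The probe can keep its guard.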